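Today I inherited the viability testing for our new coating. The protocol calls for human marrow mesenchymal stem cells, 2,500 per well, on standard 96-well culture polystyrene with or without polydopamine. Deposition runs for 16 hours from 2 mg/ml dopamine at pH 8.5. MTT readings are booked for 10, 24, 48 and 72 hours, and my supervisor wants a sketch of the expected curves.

My instinct says stickier means more cells, but these cells already thrive on polystyrene. Sitting on plain polydopamine should help them attach while making them divide more slowly, an effect that free polydopamine lacks. I will draw both curves rising, with the coated one on top at 10 hours and underneath across 24–72 hours.

I will plot coated over control at each time and reserve wells for DNA counts. Blank-corrected MTT per cell should match, leaving cell number to explain the shortfall. Because other groups disagree, my first plate must test this sketch.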